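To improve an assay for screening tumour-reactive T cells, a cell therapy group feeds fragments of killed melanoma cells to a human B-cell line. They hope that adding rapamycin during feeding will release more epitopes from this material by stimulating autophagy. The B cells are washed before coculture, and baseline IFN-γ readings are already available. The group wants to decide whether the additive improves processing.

Anticipate lower readings: rapamycin can suppress responses after washout, even to ready-made peptide, with viability, uptake and MHC-I seemingly intact. Evidence is thin, so pilot this with fragments.

Write the fragments' drug/vehicle IFN-γ ratio as F = U × P × G, the fold changes in uptake, processing and general responsiveness. Thus F alone cannot identify P.

Minimal peptide bypasses uptake and processing. Run alongside at a comparable, subsaturating response, its ratio is Q = G, provided suppression acts equally.

Hence ln F − ln Q = ln(U × P). Test this against zero across experiments, measure labelled-fragment uptake, and ascribe only the unexplained part to processing.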